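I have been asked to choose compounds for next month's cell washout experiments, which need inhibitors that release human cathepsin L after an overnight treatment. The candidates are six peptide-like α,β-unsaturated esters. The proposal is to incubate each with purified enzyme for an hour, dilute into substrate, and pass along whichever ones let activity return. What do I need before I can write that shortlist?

An hour could mislead me. Some such esters suppress cathepsin L within 30 minutes and allow recovery after 1 hour, yet almost none after 12. I need both preincubations, dividing each final steady rate by an equally aged vehicle control's, since the enzyme fades unaided.

Falling recovery would make me favour a slowly formed irreversible adduct, but a reversible aldehyde declines too. I would follow up with prolonged dialysis and mass spectrometry, and returning activity would change my mind. I will shortlist only esters whose recovery stays substantial and stable.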